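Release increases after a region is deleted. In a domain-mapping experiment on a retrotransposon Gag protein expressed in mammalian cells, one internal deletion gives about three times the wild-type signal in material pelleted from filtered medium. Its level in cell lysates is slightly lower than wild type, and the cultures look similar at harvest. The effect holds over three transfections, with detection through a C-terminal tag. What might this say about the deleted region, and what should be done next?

The region may restrain assembly or release, for example by holding Gag in an autoinhibited state or retaining it on intracellular RNA or binding partners. More in the pellet with slightly less in the lysate fits more efficient export. However, the deletion could also divert Gag into vesicles or aggregates, which can pellet well without any particles forming, or remove a cleavage site so that more protein keeps its C-terminal tag.

Check the tag first, by blotting lysates and pellets with an antibody against Gag or an N-terminal tag and looking for fragments. Quantify release as pellet signal over pellet plus cell signal, using a dilution series and correcting for the fractions loaded. Include medium LDH and a calnexin blot, since modest lysis is easy to miss by eye.

Next, establish what is being released. Treat pellets with proteinase K with and without 1% Triton X-100, where protection lost in detergent indicates membrane enclosure. Compare mutant and wild type on an iodixanol gradient and examine the peaks and thin sections of producer cells by electron microscopy, because neither protection nor a density match will distinguish VLPs from vesicles. Until you have images, describe the result as increased release of pelletable Gag.

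If the mutant makes proper particles, map the effect with smaller deletions and a same-length linker replacement. A linker that restores wild-type release points to spacing, whereas continued high release implicates the sequence itself. Measure packaged RNA too, since the extra particles may be empty.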